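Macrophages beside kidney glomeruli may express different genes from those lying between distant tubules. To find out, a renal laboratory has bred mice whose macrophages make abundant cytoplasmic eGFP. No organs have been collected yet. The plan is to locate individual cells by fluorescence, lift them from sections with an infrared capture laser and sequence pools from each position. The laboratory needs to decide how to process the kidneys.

Capture requires eGFP to remain visible through freezing, ethanol and xylene, which argues against untreated tissue, where it is usually dim. Sequencing requires extractable, intact RNA, which argues against crosslinking. What remains is to protect the tissue without fixing it.

Accordingly, perfuse 20 ml of buffered saline and 20 ml of 20% sucrose, steep overnight in cold 30% sucrose, and only then freeze. In brain, this leaves bright cells recognizable and RNA integrity numbers above 8 attainable. Kidney needs its own pilot: inspect fully dried sections and measure integrity in what capture leaves behind.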